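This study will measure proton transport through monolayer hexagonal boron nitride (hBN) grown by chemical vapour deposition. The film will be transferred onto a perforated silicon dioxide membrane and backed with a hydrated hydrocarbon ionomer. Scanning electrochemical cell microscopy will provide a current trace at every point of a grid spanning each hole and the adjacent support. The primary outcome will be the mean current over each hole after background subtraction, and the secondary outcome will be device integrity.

The background will come only from flat supported film. In exfoliated monolayer hBN on silicon nitride with hydrated Nafion, some wrinkles carry proton current from holes out over the blocking substrate, so an average of all supported pixels is too high. This has not been established for our materials, but excluding wrinkles costs little, and we will do so for every device.

1. We will acquire atomic force micrographs after applying the ionomer. Each will extend to the surrounding holes, since a wrinkle can enter one hole's map from another.
2. We will confirm that exposed ionomer gives much larger currents than covered ionomer. Exfoliated four-layer hBN will serve as the negative control.
3. Each landing will last 500 ms, and its value will be the mean of the closing 100 ms. We will lengthen the dwell if the current has not settled by then.
4. We will register topography to current and trace all wrinkles before selecting any background pixels.
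5. The blank will consist of flat film on intact oxide. We will exclude all wrinkles and rims, whether active or not, with a margin wide enough to cover the droplet footprint and alignment error.
6. The primary outcome will equal the mean over the hole minus the mean of the blank. Wrinkles lying over the hole will remain part of its signal.
7. We will estimate noise from the scatter in the blank, flag supported pixels that exceed it, and compare them with the traced wrinkles.

A flagged region will not automatically disqualify a device. If it follows a wrinkle that reaches any hole, we will retain the device and tabulate that current separately, with no mechanism attributed. If it lacks such a connection, we will withhold the device from the primary analysis while we examine it for leakage or damage.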